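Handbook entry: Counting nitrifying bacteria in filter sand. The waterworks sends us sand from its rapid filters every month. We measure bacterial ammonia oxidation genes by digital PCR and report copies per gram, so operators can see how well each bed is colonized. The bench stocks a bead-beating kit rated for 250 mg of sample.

1. Spike replicates with known numbers of gram-positive and gram-negative cells, because their recoveries differ.
2. Wash gently three times in 0.12 M sodium phosphate (pH 8), spinning at 500×g for 10 minutes. Even normal sand loads can cost more DNA during lysis than attached cells contribute.
3. Spin pooled supernatants at 10,000×g for 30 minutes to collect cells.
4. Bead-beat pellets with and without sand, omitting it if spike recovery falls. Check every material, because solids can help in soil yet ruin sediment extractions, and laboratories report mixed results.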